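A solid with enough surface can capture molecules through many feeble contacts, even when it is intended only as a support.

Molecular tweezers, compounds that block protein interactions, illustrate this. Some stick to the Sepharose beads used to test them. Real inhibitors then appear inactive, possibly because too little remains in solution, and the assay favours whichever compound does not stick.

Similarly, when a DNA-binding protein is isolated from an extract, beads bearing mutant DNA serve as a negative control. They nevertheless collect many proteins, including some of the desired one, which may be dismissed as background. In both cases, unplanned binding changes the conclusion.

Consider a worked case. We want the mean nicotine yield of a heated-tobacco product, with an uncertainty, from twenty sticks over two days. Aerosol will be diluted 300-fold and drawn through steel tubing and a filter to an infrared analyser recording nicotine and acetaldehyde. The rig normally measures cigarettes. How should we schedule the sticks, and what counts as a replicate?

Consecutive samples share a large surface, so any material it takes up is subtracted from their readings. The tubing and filter correspond to the beads, and nicotine to the stranded molecules. But beads are used once, whereas this path collects condensate, which probably explains why nicotine can arrive progressively weaker and later. Cigarettes may show no such lag. Two runs of ten could therefore give a low mean, and dropping the early sticks would make it lower while appearing to improve precision.

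The replicate should be a short run begun on clean lines and a fresh filter, with its first stick included. Use ten extra sticks as a pilot to find when nicotine starts to trail acetaldehyde or lose yield. If four sticks pass, schedule five runs of four, cleaning between them. Integrate each signal with its tail, average within runs, and report the mean and spread across runs, stating the cutoff.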